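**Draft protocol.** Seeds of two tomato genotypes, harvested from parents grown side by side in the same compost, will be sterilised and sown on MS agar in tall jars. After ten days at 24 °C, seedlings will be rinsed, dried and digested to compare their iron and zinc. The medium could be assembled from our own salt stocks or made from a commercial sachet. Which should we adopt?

**Comments.** Differences in parental nutrition would normally be the first concern, but the parents share their compost and surroundings.

The sachet, though, means trusting that a product contains only what its name suggests. A minor companion can act on the very thing being measured, and its work is then misassigned. Sugar analysts meet this when a fucose-removing enzyme helps digest chains that have no fucose, probably because another enzyme contaminates it.

The companion in commercial MS can be citrate, a chelator that isn't in the standard recipe. One product supplies 50 µM, beside only 30 µM zinc. In Arabidopsis, citrate can lower seedling iron and make genotypes differ in zinc. Tomato needs checking, but if it behaves similarly, you could label one genotype a poor accumulator when that holds only with citrate. Use your own stocks, as follows.

1. Make standard MS from individual salts, including 8.6 mg ZnSO₄·7H₂O, 27.8 mg FeSO₄·7H₂O and 37.3 mg Na₂EDTA·2H₂O per litre. Check other additives for citrate.
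2. Divide it, and add 0, 0.5 or 1 mL of 100 mM citrate per litre.
3. Adjust each portion to pH 5.7 with KOH, add agar and autoclave.
4. Grow both genotypes on each, with at least three replicates of equal age.
5. Test whether the genotype ratios change with citrate, and report its concentration with every result.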